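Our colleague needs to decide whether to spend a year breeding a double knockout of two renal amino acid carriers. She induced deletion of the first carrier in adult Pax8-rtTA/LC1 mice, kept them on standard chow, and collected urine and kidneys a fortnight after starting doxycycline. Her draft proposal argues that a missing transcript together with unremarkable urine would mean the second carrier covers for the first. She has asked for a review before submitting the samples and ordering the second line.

These samples cannot justify the cross, because unremarkable urine could simply mean that the first carrier is still working. Tubule cells are long-lived and can keep a transporter for weeks after its transcript disappears. For a stable protein, roughly two thirds may remain in cortex at a fortnight, and cortex does most amino acid reabsorption.

She should first blot the kidneys she has, then add pilot animals at four and five weeks. Cortical and medullary membranes need separate lanes, since faster loss in medulla can make whole kidney look reassuring. Depletion equals one minus the knockout-to-control ratio of normalized signal, and the goal is about 90% in cortex. Co-staining with B0AT1 will show whether any remainder lies in proximal tubules.

Unless the pilot suggests otherwise, the repeat should run as follows.

1. Induce knockouts and control littermates at the same age with 2 mg/mL doxycycline in 2% sucrose on days 0–10.
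2. Give a booster on days 28–30.
3. By day 28, divide each genotype between isocaloric 18% and 40% casein diets. Reserve capacity can hide a defect at ordinary protein intake.
4. Accustom the mice to metabolic cages on days 32–34, providing food for 16 hours from lights-off.
5. Collect urine on days 35–36, followed by plasma and kidneys, and confirm protein depletion in these same animals.

She should assay every urinary amino acid, as partner exchangers may also be affected, and should not dismiss a leak because plasma is normal.

Support for this calendar is limited to one transporter, and neither the shortest adequate wait nor the booster's own contribution is known. If urine stays normal under protein loading with cortical depletion confirmed, redundancy becomes a reasonable hypothesis on which to spend the year.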